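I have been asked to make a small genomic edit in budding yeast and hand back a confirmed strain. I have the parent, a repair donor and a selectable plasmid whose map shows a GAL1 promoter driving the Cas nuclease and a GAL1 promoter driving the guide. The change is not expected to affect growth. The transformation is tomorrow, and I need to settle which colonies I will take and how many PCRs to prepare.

My instinct is to take the biggest colonies, since edited cells escape further cutting and ought to grow best. But I count two GAL1 promoters on this map, and they can recombine with each other. That probably removes part of the editing machinery while leaving the marker. Such cells pass selection and grow freely, while cells with an intact plasmid are held back by nuclease expression and break repair. The big colonies will therefore tend to be unedited. I should pick small ones, even though my edit is harmless.

I will plate on selective galactose medium, thinly enough that crowding does not set colony size. The plates will stay at 30°C until the small colonies can be picked, probably four to five days. Then I will take small, well-separated ones and write down their size before restreaking.

Being small does not prove that a colony is edited, so I will screen by PCR with primers outside the donor arms and sequence only the clean positives. The first eight to twelve small colonies will give me an estimate of the edited fraction, p. For a 95% chance of at least one positive, I need n = ln(0.05)/ln(1 − p) colonies, rounded up. If p is 0.4, that means six.

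I have not used this vector before, and the size rule rests on only a few related plasmids. I will genotype several large colonies too, to see how wide the gap is for mine. If large colonies appear on my no-donor control, I should not conclude from that alone that the guide is inactive, because recombined plasmids could produce them there as well.

Finally, I will remove the plasmid from the confirmed clones and compare their growth with the parent. They should recover. If one stays slow, I will look for another cause, such as a petite mutation or an unexpected cost of the edit.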